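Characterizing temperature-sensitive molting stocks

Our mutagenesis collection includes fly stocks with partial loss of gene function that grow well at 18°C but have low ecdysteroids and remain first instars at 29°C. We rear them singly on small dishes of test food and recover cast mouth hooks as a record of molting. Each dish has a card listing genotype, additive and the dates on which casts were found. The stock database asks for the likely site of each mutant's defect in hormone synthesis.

Base the database entry on whether larvae leave a second set of mouth hooks. A mutant with generally low enzyme activity can often produce the first set when given more sterol. Accepting any cast as a rescue would wrongly file such stocks under cholesterol supply.

1. Prepare dishes with solvent, cholesterol, 7-dehydrocholesterol and ecdysone, plus 5β-ketodiol and 5β-ketotriol when stocked. The diagnosis depends on how rescue changes along this series.
2. Rear wild-type larvae and a gland-specific npc1a knockdown alongside at 29°C. The first sets the schedule at this temperature, and the second provides a genuine supply defect for comparison. Begin with cholesterol at 40 µg per ml.
3. Keep every dish after the first cast. Shortly before wild type pupariates, record each animal's size and highest instar, checking the larva itself because casts get lost. Retain cholesterol dishes to see whether development finishes.
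4. Find the fraction that molted twice on each food. Divide the difference between precursor and solvent by the difference between ecdysone and solvent. A result close to one, allowing for variation between batches, means the precursor matches the hormone. If few molt twice on ecdysone, investigate that before using the ratio.
5. Enter "uptake or trafficking" only when cholesterol gives essentially normal development. Enter an interval when rescue changes abruptly from weak to complete, since the last bottleneck lies there. Enter "possibly pathway-wide" when each later compound does somewhat better. Enter "unresolved" when ecdysone alone succeeds and late intermediates were unavailable.
6. Check biosynthetic enzyme transcripts in ring glands dissected from larvae shifted to 29°C later in life. Whole animals would confound expression with gland size. This check is needed because the categories come from a handful of RNAi lines, and compounds may differ in uptake or in stability on warm food.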